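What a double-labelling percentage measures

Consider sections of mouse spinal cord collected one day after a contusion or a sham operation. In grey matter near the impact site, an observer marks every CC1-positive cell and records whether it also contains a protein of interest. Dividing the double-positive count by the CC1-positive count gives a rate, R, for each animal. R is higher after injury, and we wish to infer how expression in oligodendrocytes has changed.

Contusion can make grey matter neurons CC1-positive, while sham tissue and injured white matter remain interpretable. Among T counted cells, let fT be neurons with positivity N, and the remainder oligodendrocytes with positivity O. Adding their positive cells and dividing by T gives:

R = f × N + (1 − f) × O.

Equating R with O therefore errs by f × (N − O), which vanishes in shams. Evidence is thin and f is unknown, so estimate it with NeuN in injured tissue. Measure O directly in cells carrying both CC1 and nuclear SOX10.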